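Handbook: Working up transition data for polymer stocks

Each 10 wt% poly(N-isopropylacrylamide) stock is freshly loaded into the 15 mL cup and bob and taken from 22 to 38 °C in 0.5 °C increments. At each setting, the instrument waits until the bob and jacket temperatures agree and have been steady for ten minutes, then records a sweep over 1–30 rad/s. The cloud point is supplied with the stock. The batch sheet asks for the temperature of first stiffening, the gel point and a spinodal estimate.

1. Plot the moduli against the recorded temperatures as they stand. During continuous fast heating, a transition can read too low in this kind of fixture, plausibly because the sensor runs behind the liquid, and several heating rates are then needed to find a safe one. That offset is proportional to the heating rate. Here every sweep is taken at a steady temperature, with bob and jacket in agreement, so neither extra runs nor a lag correction is needed.

2. Mark where G′ first leaves its baseline, and compare that temperature across the measured frequencies. An onset that reflects a change in the solution should not depend on the frequency used to probe it.

3. Enter this value as the pre-gel onset. Association can stiffen the solution a few degrees before a network spans it, so the upturn does not establish gelation.

4. Plot tan δ = G″/G′ against temperature for every frequency, and enter the temperature where the curves meet as the gel point. A critical gel has the same phase angle at all frequencies, whereas the simple G′ = G″ crossing can be several degrees off. Record n = 2δ/π there, with δ in radians.

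5. Confirm that the gel point lies below the supplied cloud point, because the next step's fitting window exists only in that case.

6. Plot [G″²/(G′T)]^(2/3) against 1/T at one frequency, with T in kelvin. Fit only the last straight stretch between the gel and cloud points, because growing clusters alter the slope earlier. Extend the line to zero and take the reciprocal of that value of 1/T as the spinodal.

7. Compare the result with the local minimum in G″, if there is one, and note any disagreement. Results with this analysis differ among laboratories, so check it on each stock and label the spinodal as an estimate.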